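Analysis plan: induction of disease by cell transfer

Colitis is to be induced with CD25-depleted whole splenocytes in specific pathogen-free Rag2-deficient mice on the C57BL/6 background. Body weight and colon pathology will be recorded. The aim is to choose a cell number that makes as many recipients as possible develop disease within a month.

The customary approach is to err toward more cells, but with this preparation that can eliminate the disease. Severe colitis follows 20 million cells, whereas 40 million are protective. Protection depends on a sufficiently large conventional CD4 population coinciding with B cells and undepleted CD25−Foxp3+ cells, so purified CD4 dosing is a poor guide.

Recipients will accordingly get 20 million intravenously, with close welfare monitoring and blinded histology at four weeks or the humane endpoint, whichever comes first. Any rise in T cell number will be preceded by B cell depletion.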